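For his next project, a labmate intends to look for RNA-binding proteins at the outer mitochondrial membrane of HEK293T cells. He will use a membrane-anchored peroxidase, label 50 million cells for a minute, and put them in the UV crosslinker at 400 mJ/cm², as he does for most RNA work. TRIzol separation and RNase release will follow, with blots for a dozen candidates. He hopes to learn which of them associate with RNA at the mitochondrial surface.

The labeling and extraction can stay, but the UV step will cost him much of his signal. Mild formaldehyde recovers considerably more protein in HEK293T phase separations, and it works at the outer mitochondrial membrane. If he favors irradiation for cleanliness, the usual controls do not support him: with formaldehyde, known binders are likewise released by RNase, and actin and histone H3 are likewise not enriched.

He should treat the cells with 0.1% formaldehyde for 10 minutes at room temperature and follow with 125 mM glycine for 5 minutes. Labeling should remain first, an order that does better at excluding at least one protein from elsewhere in the cell. A no-RNase lane and blots for the two non-binders will show whether his own preparation behaves.

The lamp still has a use, because a band from fixed cells leaves direct RNA contact undecided. He can retest important hits at 254 nm and 400 mJ/cm² beside uncrosslinked cells, without treating a blank lane as disproof. I recommend going ahead with formaldehyde for all twelve candidates and scheduling UV for the follow-up.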